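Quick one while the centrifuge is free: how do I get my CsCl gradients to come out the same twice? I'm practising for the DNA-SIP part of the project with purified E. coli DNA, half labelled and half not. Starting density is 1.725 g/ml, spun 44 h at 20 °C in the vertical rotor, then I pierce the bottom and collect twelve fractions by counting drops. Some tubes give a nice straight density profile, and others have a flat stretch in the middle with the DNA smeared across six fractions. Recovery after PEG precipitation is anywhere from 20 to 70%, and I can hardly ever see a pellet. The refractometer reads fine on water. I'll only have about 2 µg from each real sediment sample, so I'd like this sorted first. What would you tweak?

I'd change the collection first, because a flat middle in only some tubes usually means mixing after the gradient has formed. Stop with the brake off, move the tubes gently and fractionate straight away. Use a syringe pump to push water or mineral oil in at the top at about 0.4 ml/min for a 5 ml tube, collecting by time. A little dye in the water makes mixing obvious. Without a pump, control the flow with a clamped air inlet, and never let bubbles rise through the tube.

For recovery, mix 20 µg of linear polyacrylamide or glycogen into each fraction, since this little DNA gives no visible pellet. Add two volumes of 30% PEG 6000 in 1.6 M NaCl, leave for two hours at room temperature, and spin at 13,000 g or more for 30 minutes at 20 °C. Point the hinges outwards so you know where the pellet is, pipette off the liquid, wash with 70% ethanol and resuspend in 30 µl of TE.

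While the centrifuge is free, run four tubes from one master mix and collect two each way. If both sets still have flat stretches, check the deceleration setting and read each fraction promptly, as evaporation shifts the density. If the profiles are straight but the bands stay broad, extend to about 60 hours and check for sheared DNA. Practise with 2 µg so the recovery is realistic.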